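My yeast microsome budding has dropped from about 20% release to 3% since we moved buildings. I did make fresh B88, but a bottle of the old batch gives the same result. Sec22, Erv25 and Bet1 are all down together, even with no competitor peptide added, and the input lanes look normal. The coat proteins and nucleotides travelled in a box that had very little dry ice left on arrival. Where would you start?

I'd start with the coat proteins, Sar1 first, and replace the nucleotides at the same time because they're cheap. Three cargoes falling together with normal inputs means general budding failure, and your old B88 has ruled out the buffer.

These are the suspects, in order:

- A coat component may have lost activity on thawing, and one dead component is enough. Spin an aliquot of each hard and run the supernatant on a gel beside unspun material to look for aggregation or clipping, especially of Sec31. A clean band doesn't prove activity, though.
- The GTP or ATP regeneration mix may have deteriorated, with creatine kinase the most fragile part. Make fresh, neutralized nucleotides and use new enzyme.
- The microsomes may have warmed too, if they travelled the same way. Damaged membranes can blot normally and still bud poorly, so try another batch.
- The new setup may differ. Check the bath with a thermometer and confirm the rotor and g force for both spins, since a hard first spin or weak second one loses vesicles.

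The quickest test is one experiment with your current mix, fresh nucleotides alone, and fresh nucleotides plus trusted coat, borrowed if necessary. Include a no-coat reaction, as 3% may simply be background. If trusted coat rescues budding, swap in your own components one at a time to find the casualty. Without borrowed coat, add three times as much of each component in turn, which can reveal a partial loss.

If you have no good coat at all, fresh yeast cytosol at a few mg/mL will show whether the membranes and spins work. Rescue by cytosol means it's time to repurify, starting with Sar1 because it's the easiest. If nothing rescues, make new microsomes.

Before discarding anything, look for aliquots that travelled in another box, as they could save you a week of purification.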